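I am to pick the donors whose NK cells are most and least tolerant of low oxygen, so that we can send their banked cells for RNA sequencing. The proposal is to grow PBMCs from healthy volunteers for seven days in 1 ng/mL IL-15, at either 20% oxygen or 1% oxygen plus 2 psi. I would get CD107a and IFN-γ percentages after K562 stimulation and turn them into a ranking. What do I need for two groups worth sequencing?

A quick ranking from those day-7 percentages would call donors tolerant at a time when the suppression has already disappeared. By then, CD107a is the same in both arms and IFN-γ is higher under hypoxia. I could still sort the numbers, but we would pay to sequence groups that were never separated by how strongly they were suppressed. Both markers are down on day 3, so moving the challenge is my most important change.

I will split each volunteer's whole PBMCs between the two conditions on the same day. Enriching first would cost me the IFN-γ effect, and so would swapping K562 for antibody-coated Raji cells.

On day 3, I will set up replicate wells with and without K562 and incubate them for five hours at the oxygen level they came from. For each marker, I will take the percentage of positive NK cells with targets and subtract the percentage without them. Dividing the corrected hypoxic value by the corrected normoxic value gives me that donor's retained response.

I need both original values next to every ratio. Someone with a feeble normoxic response could score close to one and look tolerant, so I will set aside donors whose controls barely exceed background. I will rank the rest on each marker separately and look for those who sit near the same end of both lists.

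What may I call these groups? The ranking concerns degranulation and cytokine response only. Hypoxic enriched NK cells kill badly on day 7 despite normal CD107a, so a label about killing would require me to measure target death, for example by imaging enriched cells at 2:1 for up to 48 hours at 20% oxygen.

I will rewrite the proposal for day 3 and submit the two extremes as donors with high and low retention of CD107a and IFN-γ responses.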